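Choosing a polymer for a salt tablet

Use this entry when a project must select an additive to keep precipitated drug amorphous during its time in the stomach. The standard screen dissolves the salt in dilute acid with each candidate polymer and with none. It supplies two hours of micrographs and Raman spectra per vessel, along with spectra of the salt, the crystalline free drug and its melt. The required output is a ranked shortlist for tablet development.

The usual ranking scores how long one band stays at the melt position. This can reward a polymer that merely steers crystallization toward an unreferenced polymorph with the same band. Round particles are no safeguard, since crystallized droplets can keep their shape.

1. Collect tablet surface, suspension and sediment separately at 5, 15, 30, 60 and 120 minutes, because crystallization can begin locally. Record pH, since neutralization can redissolve precipitate.

2. Test every sample for order immediately, while wet, by polarized microscopy with stage rotation or by diffraction. This step matters most because it can detect crystals for which you have no reference.

3. Compare complete Raman spectra, including 2850–3100 cm⁻¹, with the references. This identifies leftover salt and exposes differences that one band hides.

4. Rank polymers by how long the precipitate at every location both matches the melt throughout and shows no order. Either condition alone is insufficient.

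5. Confirm suspected new forms by powder diffraction, remembering that drying may convert them.

6. Repeat the leading candidates. Forms can vary between runs, and how often hidden polymorphs distort rankings is unknown.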